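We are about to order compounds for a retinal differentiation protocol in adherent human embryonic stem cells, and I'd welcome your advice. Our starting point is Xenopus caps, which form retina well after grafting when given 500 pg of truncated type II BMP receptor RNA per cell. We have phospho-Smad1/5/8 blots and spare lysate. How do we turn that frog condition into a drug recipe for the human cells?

Find out which pathways your frog treatment blocks, then test their contributions separately in human cells. The receptor can largely shut down Activin/Nodal–Smad2 while leaving considerable BMP activity. Joint inhibition promotes retina in caps, so matching phospho-Smad1/5/8 alone may miss part of the cause.

Probe your spare lysate for phospho-Smad2, provided it contains phosphatase inhibitors. Next, halve the RNA stepwise to about 30 pg and measure both phospho-Smads at stage 15, relative to loading and uninjected siblings. Credit BMP alone only at doses where phospho-Smad2 stays in the control range. You may find no such dose, although dual inhibition is fine for simply making frog retina.

Copying that combination could backfire in your cultures. Ongoing SB431542 plus Noggin can repress eye-field genes in adherent human embryonic stem cells, and even four initial days of SB431542 can impair expression. Pilot vehicle, BMP inhibitor, SB431542 and both at doses suited to human cells, scoring eye-field transcripts and retina formation. Human evidence is limited and results vary across groups, so finish this pilot in your line before ordering in bulk.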